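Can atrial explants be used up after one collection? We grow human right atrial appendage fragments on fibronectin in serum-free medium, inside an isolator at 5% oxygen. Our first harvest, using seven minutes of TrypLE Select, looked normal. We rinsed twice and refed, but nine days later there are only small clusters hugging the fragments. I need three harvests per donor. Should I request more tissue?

Your dishes went from TrypLE into serum-free medium with no new fibronectin. The enzyme probably stripped the coating, leaving emerging cells unable to spread, and rinsing cannot restore it. After each collection, wash gently, cover dish and fragments with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then replace with medium. Do not depend on matrix left by the cells. Evidence for this is limited, so compare second harvests from recoated and simply refed dishes of the same donor before requesting more tissue.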